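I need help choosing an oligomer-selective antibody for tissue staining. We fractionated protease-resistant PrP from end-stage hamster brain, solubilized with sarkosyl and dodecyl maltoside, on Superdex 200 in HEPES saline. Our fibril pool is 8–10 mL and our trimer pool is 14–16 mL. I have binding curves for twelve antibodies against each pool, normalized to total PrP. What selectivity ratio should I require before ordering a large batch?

No ratio can establish oligomer selectivity until you know that the pools differ in size. Large prions apparently bind the resin in detergent-free buffer and are released by micelles around 14–16 mL. Both pools may contain large multimers, and your antibodies could be responding to different detergent levels.

1. Hold the order and rename the pools by volume.
2. Run both pools and the load on velocity gradients with monomer and size standards. Match sample density to the gradient top, and include a gradient with detergent. Trimers should remain near the top.
3. Repeat the column with detergent throughout, watching for earlier elution. Don't rely on light scattering, which micelles can dominate.
4. Compare binding at equal PrP and detergent concentrations, using only populations that sediment differently. If both pools sediment as large multimers, drop the oligomer claim.

End-stage material like yours is mostly hundreds of kilodaltons to megadaltons, though minor small species remain possible. Small oligomers can predominate early in infection or after in vitro amplification. Experience varies between laboratories, so let your own gradients decide.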